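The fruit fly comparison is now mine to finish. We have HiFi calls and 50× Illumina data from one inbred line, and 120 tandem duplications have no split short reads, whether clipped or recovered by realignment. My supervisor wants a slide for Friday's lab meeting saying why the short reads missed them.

Could short reads recognize these junctions, and were any read correctly? Missing support can't tell me which failed. In humans it's mostly the sequencing, but I must check for flies.

I'll build and verify each allele from HiFi reads, then calculate what fraction of read-length junction windows fit the duplication-edited reference better than the plain one. Under 0.3 means little signal exists. I'll also count Illumina reads matching the allele perfectly across the junction, which depth can't reveal. If the fraction reaches 0.5 but that count is below five, well short of supported duplications, my slide will suggest poor sequencing.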